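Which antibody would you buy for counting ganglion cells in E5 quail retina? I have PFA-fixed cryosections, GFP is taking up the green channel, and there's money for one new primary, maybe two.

I'd buy mouse anti-Islet1, clone 39.4D5 from DSHB. It is inexpensive, works in PFA-fixed quail, and labels ganglion cell nuclei early, making counting easy. Start at about 2 to 5 µg/ml overnight at 4°C with 0.1% Triton, followed by an anti-mouse 568 or 647.

Islet1 also labels some amacrine and bipolar cells later, but at E5 the positive cells are overwhelmingly ganglion cells. Compare matched retinal positions, because the centre develops first.

If you buy a second, choose Brn3a (clone 5A3.2), which is more specific but misses the youngest cells. It is also a mouse antibody, so use adjacent sections. Try without heat retrieval first, since that destroys GFP fluorescence. If retrieval proves necessary, spend the remaining money on rabbit anti-GFP instead.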